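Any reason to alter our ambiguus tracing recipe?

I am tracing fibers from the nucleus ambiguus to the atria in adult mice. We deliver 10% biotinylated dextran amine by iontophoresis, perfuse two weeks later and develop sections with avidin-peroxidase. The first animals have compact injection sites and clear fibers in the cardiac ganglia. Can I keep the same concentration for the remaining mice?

Best answer: Your labeling arises because neurons take up the dextran and carry it down their axons, with no viral transduction involved. The delayed trouble reported at this site concerns AAV, which can cause sudden toxicity two to three weeks after injection into the ventrolateral medulla. That is why AAV9-CAG reporters are diluted to about 1–2 × 10¹² vg/ml and given as three 50 nl injections. You are using a conventional tracer at a standard concentration, and diluting it would just weaken the signal. Keep your recipe and your routine welfare checks.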